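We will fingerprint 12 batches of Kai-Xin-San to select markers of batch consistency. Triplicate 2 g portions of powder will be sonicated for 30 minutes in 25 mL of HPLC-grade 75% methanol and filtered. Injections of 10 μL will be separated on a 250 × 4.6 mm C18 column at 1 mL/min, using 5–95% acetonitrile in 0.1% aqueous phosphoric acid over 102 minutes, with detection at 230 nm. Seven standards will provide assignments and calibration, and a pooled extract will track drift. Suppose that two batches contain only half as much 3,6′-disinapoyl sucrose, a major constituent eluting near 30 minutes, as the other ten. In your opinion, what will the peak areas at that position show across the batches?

My first question is whether anything other than disinapoyl sucrose could contribute much area at 30 minutes. The extraction solvent is one candidate, since 75% methanol differs from the starting mobile phase and will disturb the baseline. But on this column at 1 mL/min, that disturbance should pass at roughly three minutes. Methanol absorbs very little at 230 nm, and retained impurities from 10 μL of HPLC-grade solvent should be tiny beside a major, strongly absorbing constituent. Even a background equal to a tenth of the normal peak would only move the ratio from 0.50 to about 0.55, and I would expect far less. A solvent blank would readily confirm that.

I also wonder about injecting a strong solvent into 5% acetonitrile. That can distort early peaks, but 10 μL is small for this column, and a compound retained for 30 minutes should refocus at the inlet and keep its area.

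Could a neighbouring Polygala ester overlap it? That is possible, but it would have to rival the main peak to seriously obscure a twofold difference. With this shallow gradient, I think a minor shoulder is the more likely worst case.

I therefore expect the two deficient batches to show about half the peak area of the other ten, at the same retention time and matching the standard. Within the calibrated range, the difference should stand well clear of triplicate scatter and any drift in the pooled extract, making this peak a useful marker of batch consistency.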